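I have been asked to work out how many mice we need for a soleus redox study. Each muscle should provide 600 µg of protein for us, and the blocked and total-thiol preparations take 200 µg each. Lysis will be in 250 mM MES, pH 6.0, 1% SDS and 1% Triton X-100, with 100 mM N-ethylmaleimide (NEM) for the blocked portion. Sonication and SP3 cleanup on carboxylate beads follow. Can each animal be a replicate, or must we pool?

Oxidation during handling is what everyone asks about, but the acidic buffer and NEM at lysis already address it. The animal count really hangs on a recovery figure, which I am tempted to guess from how proteins behave in water. Guesses of that kind can fail badly when the step itself removes the conditions they rest on.

I would be arguing that negative beads repel SDS-coated protein, that some native proteins tolerate ethanol, and that we are below the recommended pH of 7. Yet these proteins will be denatured and in mostly ethanol, which probably drives them onto the beads and weakens SDS binding, while the MES screens charge. If I budgeted for losing two thirds, I would ask for 1,200 µg per replicate and pool two muscles for nothing.

In practice SP3 works well from this buffer. Even pure albumin leaves less than 10% behind, and 100 mM NEM leaves peptide yields comparable. For each 200 µg in 200 µl, I will mix in 40 µl of beads at 50 µg/µl for five minutes, add 400 µl of absolute ethanol, shake for five and separate for two, then wash twice with 80% ethanol. I will check the first supernatant on a gel and measure peptide yield separately, allowing for about half the input after washing, digestion and elution. The plan will specify one mouse per replicate, with lysates going onto the beads at pH 6.0.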